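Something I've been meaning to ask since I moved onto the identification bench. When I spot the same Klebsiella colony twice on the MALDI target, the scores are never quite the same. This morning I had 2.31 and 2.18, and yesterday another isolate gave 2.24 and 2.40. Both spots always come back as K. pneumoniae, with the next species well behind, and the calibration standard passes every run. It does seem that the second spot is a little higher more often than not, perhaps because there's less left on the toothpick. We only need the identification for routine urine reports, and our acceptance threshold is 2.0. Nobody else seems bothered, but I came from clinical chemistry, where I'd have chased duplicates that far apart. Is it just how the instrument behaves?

Yes, that's normal MALDI behaviour, and there's nothing to chase. Differences of 0.1 to 0.2 between spots are routine, because each smear differs in thickness and in how the matrix crystallises. Your toothpick explanation is plausible, since a thinner film often gives a cleaner spectrum.

Unlike a chemistry result, the score measures how well a spectrum matches the library, so duplicates only need to agree on the name and clear the threshold. Yours do both, with the next species well behind and calibration passing, so carry on reporting them as K. pneumoniae.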